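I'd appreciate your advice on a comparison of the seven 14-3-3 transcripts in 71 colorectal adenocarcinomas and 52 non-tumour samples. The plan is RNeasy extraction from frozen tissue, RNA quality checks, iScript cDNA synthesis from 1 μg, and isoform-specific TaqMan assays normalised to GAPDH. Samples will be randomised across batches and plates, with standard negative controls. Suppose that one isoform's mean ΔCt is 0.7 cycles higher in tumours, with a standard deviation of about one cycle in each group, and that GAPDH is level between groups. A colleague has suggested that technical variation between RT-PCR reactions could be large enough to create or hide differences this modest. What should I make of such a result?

Your colleague's concern can be sized from your own numbers. Reverse transcription and PCR typically contribute roughly 0.2 to 0.3 cycles of scatter, and that is already included in your one-cycle standard deviation. With 71 and 52 samples, the standard error of the difference is about 0.18 cycles, so 0.7 is nearly four standard errors. To create that difference, technical error would have to track tumour status, which randomising batches and plates guards against.

The ΔCt method works most simply on uniform cell populations, with intact RNA and a stable reference gene. Frozen tissue with quality checks should satisfy the RNA requirement. GAPDH could have been a problem because glycolytic tumours often raise it, but it is level here from equal RNA input. Uniformity is the property your material lacks, since tumour and normal bowel contain different proportions of epithelium, stroma and immune cells. That leaves the tissue measurement valid, although it does not tell you which cells account for it.

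I would accept the result as a real, modest reduction of that transcript in tumour tissue. Assuming near-doubling per cycle, tumours contain about 0.62 times the non-tumour level, or 38% less, with a 95% confidence interval of roughly 0.48 to 0.79 times. The p value is about 0.0002, which comfortably survives correction for seven isoforms. Reaction-to-reaction variation is not a plausible explanation.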